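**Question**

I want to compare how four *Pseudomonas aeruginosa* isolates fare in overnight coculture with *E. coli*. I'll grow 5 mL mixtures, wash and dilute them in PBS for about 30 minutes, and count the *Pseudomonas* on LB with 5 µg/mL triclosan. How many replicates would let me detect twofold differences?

**Best answer**

Before choosing a number, look at where the cells sit just ahead of selection. An assay inherits its subjects' recent past. Growing human cells in high glucose, for example, can mask peroxide's effect on the protein p53, even if they're tested in buffer.

Your wash could similarly leave some isolates counting low, so that they seem poor competitors. More replicates would only make that error more convincing.

Thirty minutes in PBS can reduce colonies of still-viable *P. aeruginosa* on LB-triclosan as much as fivefold. The cause is unknown, and the loss differs among strains and apparently with density. Switch to LB broth for every wash and dilution, working quickly and cool. Check that pure cultures count alike with and without triclosan, then pilot three independent cocultures per isolate and calculate your sample size from the variance of their log counts.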